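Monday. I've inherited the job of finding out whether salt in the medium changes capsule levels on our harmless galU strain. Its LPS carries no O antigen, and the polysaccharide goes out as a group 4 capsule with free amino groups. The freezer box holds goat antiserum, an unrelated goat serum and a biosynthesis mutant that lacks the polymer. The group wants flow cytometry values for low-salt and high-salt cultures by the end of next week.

My instinct is to keep aldehyde away from an antigen full of amines. But what holds this antigen on the cell? It has no link to LPS, so I would probably pour some off with every wash. Live staining could be faint and variable, and a supposed salt effect might just reflect my pipetting.

Those amines may actually help, by letting formaldehyde tie the chains to one another and to surface proteins. Polyclonal binding can tolerate that. The essential decision is therefore to fix before washing, because fixing at the end cannot bring anything back.

I'll start cultures in each medium from overnights at OD600 0.05 and take them at 0.5, around 2.5 × 10^8 cells/mL. After one gentle spin, the unwashed pellets go straight into 0.5% formalin in PBS at 2 × 10^7 cells/mL. That is about 0.2% formaldehyde. I must keep Tris, glycine and BSA out, or they will soak it up. The tubes then rock overnight at room temperature.

Next morning I'll wash out the fixative and give them antiserum for one hour at 4°C, titrating between 1:500 and 1:10,000 for the widest separation from the biosynthesis mutant. A wash in PBS with 1% BSA follows, then an hour on ice with fluorescent anti-goat. I'll wash again, post-fix in 4% formalin in PBS for 20 minutes on ice, and acquire. Each value will be the stained mean minus its secondary-only mean.

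The cross-linking explanation is unproven and the evidence covers only one polymer, so I need a pilot. I'll divide several independent cultures between live and fixed staining, with the mutant and unrelated serum under both. Fixation stays if the specific signal grows stronger and more consistent while controls remain negative. If it weakens, I'll cut the time. Dot-blotting the washes can reveal shedding. Whatever happens, I won't report "no capsule" from dim live cells alone.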